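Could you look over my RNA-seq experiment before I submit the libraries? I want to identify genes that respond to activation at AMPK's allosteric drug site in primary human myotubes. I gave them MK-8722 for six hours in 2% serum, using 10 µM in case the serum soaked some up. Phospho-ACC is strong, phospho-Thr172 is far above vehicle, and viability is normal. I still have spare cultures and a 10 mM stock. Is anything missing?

The large Thr172 increase at 10 µM is what catches my eye. MK-8722 can drive substrate phosphorylation while barely changing that site. At a few micromolar, AMP sensing can account for roughly half of the Thr172 response, and at your dose the drug can impair respiration without killing cells. Your gene list could therefore mix allosteric effects with energy stress. An AMPK knockout would not separate the two activation routes, since both need the kinase.

Hold the libraries and settle the dose first.

1. Treat spare myotubes with 0.1, 0.3, 1, 3 and 10 µM for six hours in your usual medium. Match DMSO throughout, and include vehicle alone and phenformin as an energy-stress control.
2. Blot for phospho-ACC, phospho-raptor and phospho-Thr172, along with the total proteins.
3. Pick the lowest dose that phosphorylates the substrates strongly while leaving Thr172 near vehicle. This choice matters most. If Thr172 keeps climbing after ACC levels off, take it as a warning, though drug binding can also shield Thr172 from phosphatases.
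4. If you cannot titrate, use about 1 µM. Dilute your stock tenfold in DMSO and then 1:1,000 into medium, giving 0.1% DMSO. Do not go tenfold higher for serum binding you have not measured.
5. Check oxygen consumption at that dose, or measure energy charge as (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Bear in mind that active AMPK can buffer ATP and conceal mild stress.
6. If you need firmer attribution and can engineer the cells, compare wild-type γ1 with AMP-insensitive R299G. Direct responses should survive in the mutant, whereas AMP-driven ones should shrink.
7. Collect fresh RNA at the chosen dose and sequence it against vehicle.

The concentration guidance rests on short exposures in a few cell types and has not been established for transcription. Serum and six hours of treatment could move the window, so let your own titration decide.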